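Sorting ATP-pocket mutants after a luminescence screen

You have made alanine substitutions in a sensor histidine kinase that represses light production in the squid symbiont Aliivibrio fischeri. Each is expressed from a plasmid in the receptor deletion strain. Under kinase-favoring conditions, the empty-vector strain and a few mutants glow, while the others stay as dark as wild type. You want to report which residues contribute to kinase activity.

Caution: Dark cultures are unresolved. A fraction of normal kinase activity can repress luminescence completely, and plasmid overexpression may make this easier. Extra wells and Western blots cannot distinguish a weak kinase from a healthy one.

Action: Purify the dark variants first. Include wild type and a phosphoacceptor histidine-to-alanine control. If the receptor has a receiver domain, substitute alanine for its accepting aspartate in all of them. React equal amounts with [γ-32P]ATP at times when wild-type labeling is linear, then run SDS-PAGE. Normalize background-subtracted autoradiograph signal to Coomassie staining, and express each slope against time as a fraction of wild type's. Do this at least three times.

Interpretation: Choose a threshold beyond wild-type preparation variability, such as 0.5. A dark mutant clearly below it identifies an important residue, while one clearly above it is unimportant under these conditions. Leave borderline cases open. A glowing mutant with receptor present and low activity also identifies an important residue.

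Possible shortcut: Lower expression may uncover defects, but this is unproven. Check it with known weak variants before relying on it.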